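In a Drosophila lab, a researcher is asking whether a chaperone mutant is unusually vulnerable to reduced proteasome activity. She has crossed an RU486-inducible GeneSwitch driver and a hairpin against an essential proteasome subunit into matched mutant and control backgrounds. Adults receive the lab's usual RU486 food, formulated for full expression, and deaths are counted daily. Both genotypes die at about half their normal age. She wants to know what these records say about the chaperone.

Question 1: Do the matching survival curves show that the chaperone gives no protection?

They do not. A chaperone might help a fly manage with somewhat fewer proteasomes yet be useless when most are gone. Full expression of the hairpin may therefore kill both genotypes on the same schedule. The warning sign is that even the controls lose half their lifespan. She needs to test partial knockdown before interpreting the overlap.

Question 2: How should she redo the experiment?

She should first pilot several RU486 concentrations in the control background, for example the usual amount, a quarter of it and a tenth of it. Food preparation, temperature, sex and flies per vial should stay fixed, and induction should start in adults to avoid developmental effects.

Next comes the choice that matters most. She should select a concentration that shortens control lifespan clearly but modestly, aiming initially for about 15–20%. Any second hairpin needs its own pilot.

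She should then run both genotypes, ideally at two concentrations. Each needs a baseline group that carries the driver without the hairpin and eats identical RU486 food. Finally, she should measure the target transcript by qRT-PCR to confirm that both backgrounds receive similar knockdown.

Question 3: How should she judge the new data?

She should compare the two knockdown groups with a log-rank test. For each genotype, she should also calculate fractional loss as 1 − (mean lifespan with hairpin / mean lifespan without hairpin). A greater loss in the mutant supports a protective role. Early, simultaneous deaths call for still less inducer, whereas no response in either genotype calls for more.

The 15–20% target is borrowed from limited evidence in worms and may not be best for flies. Running two concentrations lets her see whether her answer depends on the severity of knockdown.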